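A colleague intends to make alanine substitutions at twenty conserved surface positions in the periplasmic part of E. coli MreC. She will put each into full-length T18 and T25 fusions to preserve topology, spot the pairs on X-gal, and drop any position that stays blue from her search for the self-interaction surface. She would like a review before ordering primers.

A list drawn straight from those plates could dismiss the very positions she wants. Some MreC mutants are as blue as wild type at full length, although their isolated domains give little or no signal.

The essential revision is to order primers for residues 33–367. She should fuse this segment to both reporters without a signal peptide, so that it stays in the cytoplasm, and put each alanine in both partners. BTH101 co-transformants then go on selective LB with 40 µg/mL X-gal and 100 µM IPTG, overnight at 30°C, with wild-type and empty-vector spots. Some mutants may remain blue here too.

White spots earn a position further work, since a domain could also be degraded or misfolded. An immunoblot addresses only degradation. She should then move candidates into full-length, otherwise cysteine-free MreC L108C, confirm that their phenotypes survive the move, and compare bismaleimidoethane crosslinking with that parent. Less dimer indicates either separation or a changed shape.

I recommend keeping all twenty substitutions and screening them in the anchorless construct.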